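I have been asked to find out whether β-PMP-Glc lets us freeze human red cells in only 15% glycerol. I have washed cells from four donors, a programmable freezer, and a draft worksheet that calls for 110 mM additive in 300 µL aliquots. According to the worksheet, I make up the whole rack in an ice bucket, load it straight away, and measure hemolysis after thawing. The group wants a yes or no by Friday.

The ice bucket has to go. Although this compound inhibits ice recrystallization, mixing it in cold or freezing at once can leave integrity 10–20 percentage points below glycerol alone. After 5–10 minutes at room temperature, I can expect a gain of similar size. The worksheet could therefore give me the wrong answer. Perhaps the glucoside needs warmth to enter cells or interact with their membranes, but that is unproven.

My plan is as follows.

1. I will start with 10 minutes at room temperature, staggering additions to equalize exposure. Since the evidence for this window is narrow, I will compare 0, 5, 10 and 30 minutes, warm and cold, each with its own glycerol control. Half an hour may already be too long.
2. I will try doses above and below 110 mM. Halving the dose can also put recovery below the control, so I cannot count on partial exposure giving partial protection.
3. I will nucleate at −5°C, hold five minutes, cool at 1°C/min to −40 or −50°C, and transfer to −80°C. Moving tubes earlier speeds freezing, which helps the control and can hide a benefit. Thawing spare tubes just before transfer will help locate any injury.
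4. I will thaw at 37°C and calculate percent integrity as 100 × [1 − (1 − hematocrit) × supernatant hemoglobin / total hemoglobin], entering hematocrit as a fraction.
5. I will pick conditions from those post-thaw values. An exposure that leaves unfrozen cells intact can still reduce freezing survival, and potency in an ice assay does not guarantee protection.
6. I will measure methemoglobin, because free para-methoxyphenol can leave cells intact while oxidizing nearly all their hemoglobin.

Friday's answer will specify dose, time and temperature. It will cover small aliquots with the glycerol still in them, and will not establish fitness for transfusion.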